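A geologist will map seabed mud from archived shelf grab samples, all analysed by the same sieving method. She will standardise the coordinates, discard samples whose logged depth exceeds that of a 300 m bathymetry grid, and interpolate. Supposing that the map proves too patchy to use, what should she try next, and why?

Incompatible grain-size measurements are unlikely to be the trouble, since one method was used throughout.

The weakness is a one-sided test applied to values that ought to equal their reference. Scatter alone can then put many valid values on the failing side.

Every grab comes from the bottom, so her gaps may be discarded stations, which she could mistake for unsurveyed ground.

For sediment archives this is a suspicion. Pooled marine species records can lose about half of those with a depth, mainly on the shelf, with benthic records making up only about 5% of survivors. The cause is probably small mismatches, and labs' results are mixed.

She should therefore plot the discarded stations over her gaps. She should then apply a coarse check to the full archive, excluding samples logged below 500 m but positioned shallower than that contour, which in species data can reject just 0.3%. As a separately reported check, she should flag grid exceedances beyond the logged depth accuracy, vary that tolerance, and compare maps made with and without the flagged samples.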